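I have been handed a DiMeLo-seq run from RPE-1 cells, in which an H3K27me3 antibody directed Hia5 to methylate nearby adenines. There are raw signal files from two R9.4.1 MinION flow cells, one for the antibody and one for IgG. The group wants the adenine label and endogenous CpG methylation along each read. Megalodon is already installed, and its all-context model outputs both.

One pass is tempting, but these CpGs sit among methylated adenines. Those shift the current, and that model loses much of its CpG accuracy precisely where our label concentrates. Hidden Markov model callers hold up even without modelling 6mA.

After basecalling and alignment, I will run `nanopolish index` and `nanopolish call-methylation`. I will count log-likelihood ratios of at least 1.5 as methylated and those at or below −1.5 as unmethylated, dropping the rest. Then I will call 6mA separately with nanoHiMe in roughly 50-bp windows and join by read and position.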